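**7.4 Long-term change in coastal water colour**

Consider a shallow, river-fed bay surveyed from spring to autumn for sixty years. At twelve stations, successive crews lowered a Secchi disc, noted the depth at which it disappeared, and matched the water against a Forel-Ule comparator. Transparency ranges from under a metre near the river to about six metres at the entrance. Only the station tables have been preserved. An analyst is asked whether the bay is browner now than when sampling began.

The comparator consists of two sets: Forel, from blue to green (1-11), and Ule, from yellowish to brown (12-21). With Forel alone, class 16 water reads at least five classes too low or goes unrecorded. Adding Ule later produces false browning. Range checks pass the capped values, and outlier filters may reject the few correct early ones, so complete these steps before screening outliers.

1. Check whether the tables numbered Ule separately, then set values outside 1-21 to missing.
2. Pool stations that shared equipment and plot class counts by year. Tabulate annual maxima and the shares of blanks, 11s and readings of 12 or more.
3. Repeat for turbid samples, where a ceiling shows most clearly. Begin with Secchi depths of 2 m or less, adjusting to where Ule classes are common in known full-scale years.
4. Calculate each year's expected Ule count, n × p. Here n counts its turbid samples, and p is the proportion of comparable samples reaching 12 in full-scale years. This is the decisive step: a year with almost none, where many are expected, is probably capped even if no equipment change is recorded. Accumulated 11s or blanks add support.
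5. Locate the start of consistent Ule readings. An isolated earlier year may reflect occasional use.
6. Test trends from that point only. Remove capped periods entirely, because deleting just their turbid samples biases them towards clear water. If too little survives, analyse Secchi depth instead, remembering that whole-metre readings can conceal change in very turbid water.

Finally, report how exclusion alters the trend. This procedure rests on limited evidence, and green blooms can be turbid without reaching 12, so verify the diagnosis by comparing periods at matched Secchi depth, station and season. A ceiling that lifts everywhere at once, with transparency unchanged, points to equipment.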